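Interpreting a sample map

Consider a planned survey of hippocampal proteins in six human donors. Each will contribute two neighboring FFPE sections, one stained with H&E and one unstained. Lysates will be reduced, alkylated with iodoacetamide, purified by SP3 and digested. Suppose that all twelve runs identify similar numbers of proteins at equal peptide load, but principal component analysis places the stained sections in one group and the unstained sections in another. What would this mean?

The telling detail is that the stained proteins are reduced and alkylated before they are purified. In H&E-stained FFPE brain, that sequence makes profiles group by stain and lowers peptide yield by as much as 80%. The split is therefore an expected product of the preparation, and it does not show that staining has ruined the specimens. Nor do the matching counts show good recovery, since equal loading conceals how little peptide a section supplied.

Eosin is probably involved, given that nuclear staining alone causes no such loss. It may react with iodoacetamide in a way that impedes digestion, or stained protein may bind to or digest off the beads poorly.

In either case the correction is to bind and wash the proteins on the beads, then reduce, alkylate and digest. Yield rises to approximately that of unstained tissue, and sections pair up by donor. To confirm the diagnosis, divide matched lysates between the two sequences and measure peptide from equal tissue amounts, looking for an H&E deficit only in the original sequence. Run the survey itself with purification first.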